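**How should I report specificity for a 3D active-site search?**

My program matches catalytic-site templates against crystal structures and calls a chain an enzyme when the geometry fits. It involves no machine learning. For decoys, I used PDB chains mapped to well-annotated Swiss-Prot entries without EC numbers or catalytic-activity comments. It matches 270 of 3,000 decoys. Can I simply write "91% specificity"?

**Best answer**

For now, write "9% of chains lacking enzyme annotation matched". Your search uses geometry, but your labels come from blank database fields, and well-curated entries can describe catalysis elsewhere. Every real active site you find among them counts against you.

Sort all 3,000 decoys without viewing the matches. Fetch their newest records, including names, families, Gene Ontology terms, qualifiers and cautions. Deal with pseudoenzymes, inhibitors and noncatalytic subunits first, since their names mislead. Then use four bins:

- Enzymes have an explicit EC, reaction or catalytic Gene Ontology annotation.
- Likely enzymes have only name, family or tentative support.
- Nonenzymes have an established noncatalytic job and no sign of catalysis.
- Uncertain chains have sparse or contradictory evidence.

Read some of each, then list every bin's size, average score and match rate. Excess matches in the first two suggest faulty decoys. Give specificity for the third bin, both alone and pooled with the fourth, because clear nonenzymes may be easy.

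Annotations inferred from homology can be fooled by the same resemblance as your templates, so disputed chains may need assays.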